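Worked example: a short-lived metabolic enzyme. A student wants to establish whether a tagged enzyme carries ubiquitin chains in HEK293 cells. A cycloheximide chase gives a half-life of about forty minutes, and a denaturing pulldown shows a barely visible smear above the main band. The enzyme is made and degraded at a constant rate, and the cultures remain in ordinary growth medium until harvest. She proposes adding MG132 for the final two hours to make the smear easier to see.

Her plan is appropriate. Proteasome or p97 inhibitors can suppress ubiquitylation when given ahead of a stimulus, probably by exhausting the free ubiquitin needed for a sudden burst, although reports vary. This enzyme turns over continuously, so there is no later burst to starve, and blocking degradation should enrich its conjugates. She should treat parallel dishes with MG132 and vehicle, repeat the denaturing pulldown with an untagged control, and divide the ubiquitin signal by the recovered enzyme signal. Comparing that ratio between dishes will check that enrichment occurred.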